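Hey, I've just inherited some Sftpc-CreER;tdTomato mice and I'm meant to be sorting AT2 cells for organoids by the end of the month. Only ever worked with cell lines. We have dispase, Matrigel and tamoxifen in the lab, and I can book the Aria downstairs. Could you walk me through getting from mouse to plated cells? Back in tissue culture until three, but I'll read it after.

Start with tamoxifen, since it sets your timeline. Once genotypes and animal approval are confirmed, give adults 75 to 100 mg/kg intraperitoneally in corn oil daily for four days, then wait at least a week. Meanwhile, book an assisted sort and find someone to teach you lung inflation. Order DNase I, red cell lysis buffer, antibodies to EpCAM, CD45 and CD31, Y-27632 and 0.4 µm Transwell inserts. AT2 cells also need support, so get MLg fibroblasts growing now.

On the day, euthanize without cervical dislocation to preserve the trachea, and perfuse the right ventricle with 10 mL cold PBS. Inflate through the trachea with 1 to 2 mL dispase (commonly Corning's 50 U/mL stock, though units differ between suppliers). Digest the lobes for 45 minutes at room temperature, then tease apart in medium with 10% FBS and 0.1 mg/mL DNase. Filter at 100 and 40 µm, spin at 300 g for five minutes, lyse red cells briefly and stain for 30 minutes on ice.

Using the 100 µm nozzle, sort tdTomato⁺ EpCAM⁺ singlets, excluding DAPI, CD45 and CD31, into cold medium with serum. Bring reporter-negative cells and single-color controls. Expect a few hundred thousand cells per mouse.

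Mix 5,000 AT2 cells with 50,000 fibroblasts in 90 µL of 1:1 medium and Matrigel per 24-well insert. Thaw the Matrigel overnight on ice and chill your tips, as it gels quickly. Set for 30 minutes at 37°C, then add 500 µL underneath of DMEM/F12 with 10% FBS, insulin-transferrin-selenium and antibiotics. Include 10 µM Y-27632 for the first two days and feed every other day. Red spheres should appear within a week and be ready around day 14.

If growth is poor, try primary PDGFRα⁺ lung fibroblasts, or use a defined feeder-free AT2 medium if you need pure epithelium. Fit in one practice mouse, because poor inflation is a common reason for a low first yield.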